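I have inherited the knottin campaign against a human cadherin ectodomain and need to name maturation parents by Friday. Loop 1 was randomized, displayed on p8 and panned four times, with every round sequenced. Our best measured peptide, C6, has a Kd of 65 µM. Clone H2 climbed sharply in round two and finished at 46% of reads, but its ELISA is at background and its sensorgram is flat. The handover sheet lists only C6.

I want H2 in too, labeled as a provisional parent with binding unconfirmed. If 65 µM is our best, a slightly weaker binder could escape both assays while p8 avidity kept enriching it. Starting affinity need not tell me which scaffold will improve most.

H2 could still be a fast grower, and the evidence for such rescues is thin, so I need checks. I'll titrate its phage for a usable signal and compete with C6 peptide. Inhibition would suggest overlapping sites, though none would leave another site possible. I'll also put NNK at each non-cysteine position individually, pool, pan twice with and without cadherin, and sequence. If recovery and preferences ignore the target, H2 goes.

Otherwise, preferences outside loop 1 point to contacts I can build on. I'll fix loop 1 and fully randomize each untouched loop in its own library. These must stay on p8, since monovalent display could lose them. Only then will I move about ten improved clones to p3, mature those above twice background, and check several folded descendants by SPR.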